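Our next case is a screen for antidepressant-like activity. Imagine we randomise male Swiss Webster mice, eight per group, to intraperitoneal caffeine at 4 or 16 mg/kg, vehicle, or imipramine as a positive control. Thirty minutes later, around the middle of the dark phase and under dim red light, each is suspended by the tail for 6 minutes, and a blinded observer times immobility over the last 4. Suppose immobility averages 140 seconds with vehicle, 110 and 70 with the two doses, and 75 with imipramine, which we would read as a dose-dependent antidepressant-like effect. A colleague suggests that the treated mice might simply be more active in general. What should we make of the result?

Tail suspension measures time spent still, so a drug that increases movement can lower the score without any antidepressant action. Caffeine blocks adenosine receptors and is an established motor stimulant in mice. Doses of 4 and 16 mg/kg lie on the rising part to near the peak of its locomotor response, and it is active at thirty minutes. Stimulation alone therefore predicts the observed dose ordering.

The size also fits. Of the 240 seconds scored, movement rises from 100 seconds to 130 and 170, increases of 30% and 70%, well within a stimulant's reach. Dark-phase testing raises baseline activity and might narrow the effect, but controls that are immobile for 140 seconds leave ample room for it. Imipramine shows that the assay responds, without showing why caffeine works in it.

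The colleague's objection holds. Caffeine reduces immobility dose-dependently, but general stimulation is a likely and sufficient explanation, so the result does not establish an antidepressant-like effect. Open-field activity should be measured at the same doses, delay, lighting and circadian phase, where caffeine will probably increase locomotion and imipramine will not. A specific claim would need reduced immobility at a dose that does not stimulate, ideally supported by a measure less dependent on movement.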